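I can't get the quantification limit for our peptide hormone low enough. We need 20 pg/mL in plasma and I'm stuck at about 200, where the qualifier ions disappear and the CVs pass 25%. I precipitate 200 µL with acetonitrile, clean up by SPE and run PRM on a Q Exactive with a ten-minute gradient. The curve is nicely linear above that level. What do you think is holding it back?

My best bet is that too little peptide reaches the column. At 20 pg/mL you start with only 4 pg, and larger peptides often coprecipitate in acetonitrile or stick during drying. Ion suppression and short fill times come next.

To separate these, spike blank plasma at 500 pg/mL before and after extraction, and compare both with an equivalent standard containing carrier peptides.

If the pre-extraction spike is low, skip precipitation. Dilute plasma 1:1 with 4% phosphoric acid, use mixed-mode microelution SPE, and dilute the eluate instead of drying it. Use low-bind plastics and cold plasma with protease inhibitors, and add a heavy internal standard first to tighten the CVs.

If the post-extraction spike is low, you have suppression. Strengthen the organic SPE wash and flatten the gradient around your peak.

If even the standard is weak, confirm you're targeting the best charge state and optimise collision energy. Try 35,000 resolution, an AGC target of 2e5 to 5e5, and 120 to 200 ms maximum injection time, keeping about ten points per peak. Fills that end early at your quantification limit mean background is filling the trap, so narrow the isolation window.

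Tenfold will probably take several gains, including injecting more extract. If you're still short, immunoenrich from 0.5 to 1 mL of plasma or move to microflow LC.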